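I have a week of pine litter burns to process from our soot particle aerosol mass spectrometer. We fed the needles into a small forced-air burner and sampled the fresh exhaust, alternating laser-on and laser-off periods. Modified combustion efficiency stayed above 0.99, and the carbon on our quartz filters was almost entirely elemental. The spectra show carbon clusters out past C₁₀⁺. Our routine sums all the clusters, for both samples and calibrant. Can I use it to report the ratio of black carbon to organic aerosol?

Yes, your routine suits these burns. Summing every cluster goes wrong in organic-rich smoke from smoldering fuel, at combustion efficiencies near 0.8. There the laser appears to char organics into C₅⁺ and larger ions, and the sum has to stop at C₄⁺. Your burns were flaming throughout, and your filters show very little organic material available to char. You can treat your clusters as coming from real soot.

1. Fit the carbon clusters at high resolution across the range you detect. Separate them from neighboring organic ions, including C₂H₄O₂⁺ beside C₅⁺ at m/z 60.

2. Make the standard correction for organic interference at C₁⁺. Multiply the measured C₃⁺ signal by your calibrant's C₁⁺/C₃⁺ ratio, and use that value for C₁⁺.

3. Add all the cluster signals in nitrate-equivalent mass, as you normally do.

4. Calculate black carbon as BC = (sum of clusters)/(RIE × CE), where RIE is its relative ionization efficiency and CE is collection efficiency. Your existing RIE applies because it was derived from the full sum as well.

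5. Divide BC by organic aerosol (OA) measured during the same laser-on periods. Laser-off OA tends to be lower and would raise the ratio. With so little organic material, also confirm that OA is above its detection limit.

6. Compare each burn's BC/OA with its filter value, EC/(1.8 × OC), where EC and OC are thermal-optical elemental and organic carbon. Use your own OA/OC in place of 1.8 if you have it. Correct OC for adsorbed vapor with a quartz filter placed behind Teflon, since vapor can be a large share of a small organic loading.

Expect reasonable agreement, and report the full-sum ratio along with the ions and efficiencies you used. A modest tail of larger clusters is normal in flaming smoke and gives you no reason to change the calculation.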